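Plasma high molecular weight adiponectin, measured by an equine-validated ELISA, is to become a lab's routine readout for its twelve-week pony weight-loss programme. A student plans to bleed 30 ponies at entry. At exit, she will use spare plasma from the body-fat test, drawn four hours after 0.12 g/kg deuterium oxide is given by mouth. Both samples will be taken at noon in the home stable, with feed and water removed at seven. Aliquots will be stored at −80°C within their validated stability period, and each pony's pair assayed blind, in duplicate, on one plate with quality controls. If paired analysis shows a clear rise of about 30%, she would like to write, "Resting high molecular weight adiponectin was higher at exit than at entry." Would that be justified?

The proposed sentence claims a difference in resting concentration between two dates. It holds if both samples represent the resting state and are measured equally well.

Clock time, location and the five hours without feed or water are matched. The remaining procedural difference is that only the exit sample follows a dose of deuterium oxide. For an illustrative 250 kg pony, the dose is 30 g, or about 27 mL, entering roughly 150 L of body water. That adds about 0.02%, more than a thousand times smaller than the anticipated change, and any dilution would lower the concentration. Isotope effects on physiology require enrichment orders of magnitude greater, so the tracer offers no plausible route to altered secretion, multimer assembly or antibody binding.

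Dosing also involves handling, which could briefly raise catecholamines and cortisol. Adiponectin, however, circulates as a large pool that turns over slowly and responds little to brief disturbances. A small oral dose four hours earlier would not be expected to shift that pool by anything approaching 30%, and it supplies no calories to break the fast. The exit sample can reasonably be called resting.

On the measurement side, entry aliquots will be twelve weeks older, and loss during storage would mimic a rise. Storage at −80°C within the validated stability period answers that concern. Assaying each pair on one plate removes between-plate variation from the difference, while blinding, duplicates and quality controls address operator bias and imprecision. Pairing removes stable differences among the 30 ponies, and ordinary day-to-day variation is reflected in the uncertainty of the paired estimate.

Season, diet and exercise may all change over twelve weeks alongside body fat. These would matter to a claim that weight loss caused the rise, but the sentence makes no such attribution. A real increase from any of these sources would leave it true.

Given a clear paired rise of the stated size, the sentence would be justified, and the spare plasma can be used as planned.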